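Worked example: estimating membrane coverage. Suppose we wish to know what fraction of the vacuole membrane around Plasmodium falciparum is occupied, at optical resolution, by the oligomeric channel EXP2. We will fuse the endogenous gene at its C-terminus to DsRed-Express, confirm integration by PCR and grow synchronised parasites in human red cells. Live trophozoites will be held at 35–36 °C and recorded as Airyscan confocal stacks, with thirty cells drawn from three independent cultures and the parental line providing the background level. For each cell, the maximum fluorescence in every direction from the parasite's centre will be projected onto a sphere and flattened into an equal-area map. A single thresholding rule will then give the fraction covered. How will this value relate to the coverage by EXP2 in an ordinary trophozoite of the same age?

The choice of fluorophore matters here. DsRed-Express matures faster and aggregates less than the original DsRed, but it is still an obligate tetramer. EXP2 forms heptameric channels, and tagging the endogenous gene puts a tag on every subunit. Each channel therefore carries seven tags that must assemble in fours, so they cannot all be satisfied within that channel and can link it to its neighbours. Confinement to a membrane makes such encounters easy.

To alter your measurement, this linking need only gather channels into patches a few hundred nanometres across, or tighten existing ones. With so many binding sites per channel, that is likely. Integration PCR, parental background and agreement between cultures would not reveal it, and even normal growth would not exclude it, because clustered channels may still conduct.

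I would expect brighter, more compact patches and a value that underestimates coverage in an ordinary trophozoite, by an amount you cannot recover from these images. The line may also grow poorly, since EXP2 is essential. Use a monomeric tag such as mNeonGreen with the same imaging and mapping, and compare its pattern with anti-EXP2 staining of identically fixed tagged and parental parasites.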